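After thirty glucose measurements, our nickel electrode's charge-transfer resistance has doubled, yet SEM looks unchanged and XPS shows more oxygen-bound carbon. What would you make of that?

My best bet is a thin film of adsorbed glucose oxidation products. A few nanometers could slow charge transfer and show up in XPS while remaining invisible to SEM. It isn't proven, though, and I'd consider these causes in order:

- Organic fouling should give more C–O and carboxylate signal with weaker nickel intensity. Rinse, then run 10 to 20 cycles from 0 to +0.65 V versus Ag/AgCl in fresh, glucose-free 0.1 M NaOH. Recovery supports this explanation.
- The nickel hydroxide may have aged into a less active form, with the carbon being incidental. Look for nickel peaks that stay shifted positive after cleaning, and recalibrate or redeposit.
- Carbonate or dried electrolyte can add carbon near 289 to 290 eV, overlapping carboxylate. Accompanying sodium or potassium points to residue, so rinse more thoroughly.

First repeat the impedance in fresh solution at the same bias and glucose concentration, because nickel's resistance is very sensitive to potential and a little reference drift could double it. Then clean and remeasure both resistance and calibration slope. If neither recovers, run a fresh electrode through thirty glucose-free measurements to separate aging from fouling.

If cleaning works, schedule it every five to ten measurements. If the slope never fell, keep using the electrode with regular check standards.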